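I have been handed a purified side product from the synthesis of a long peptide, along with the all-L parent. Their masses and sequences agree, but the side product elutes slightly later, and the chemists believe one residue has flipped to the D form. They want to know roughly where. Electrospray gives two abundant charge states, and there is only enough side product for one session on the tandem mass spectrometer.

First I must choose the precursor charge, by testing both on a known central epimer. The lower charge tempts me with its less mobile protons, but it can fragment well and reveal nothing. Without a standard, the higher is my starting guess, since evidence is limited to one peptide. I will normalise replicate HCD spectra to total matched fragment intensity and subtract the parent's values. The largest significant y²⁺ gain should mark cleavage one or two bonds C-terminal to the D-residue. A flat profile cannot exclude one, especially near either end.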